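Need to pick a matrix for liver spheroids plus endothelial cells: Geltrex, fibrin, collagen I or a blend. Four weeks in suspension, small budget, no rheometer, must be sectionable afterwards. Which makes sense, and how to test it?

I'd use fibrin with about 20% Geltrex. Fibrin is cheap, supports endothelial sprouting and sections well, while Geltrex supplies laminin for the liver cells. Geltrex alone tends to fray over four weeks in suspension, and floating collagen I often contracts into a knot.

Start with final concentrations of 4 mg/mL fibrinogen, 1 U/mL thrombin and 2 million endothelial cells per mL. Unless your spheroids contain stroma, add one fibroblast or MSC per five endothelial cells to help the networks last. Mix on ice, add thrombin last and set 30 µL droplets on Parafilm for 30 minutes at 37°C, keeping them humid. Make only a few at a time because the mix clots quickly.

Float them in low-attachment plates in 1:1 liver and endothelial medium, with 25 to 50 ng/mL VEGF. Add about 100 KIU/mL aprotinin at every feed, since hepatocytes make plasminogen and can dissolve fibrin within days. Tranexamic acid is a cheaper substitute.

One small pilot should settle it:

1. Compare the blend, plain fibrin and 2 mg/mL collagen I with 20% Geltrex, using six droplets each plus two without cells.
2. Photograph weekly, measure droplet area and try lifting each on a spatula, which tells you enough without a rheometer. Damage in cell-free droplets points to handling or poor setting, whereas loss only with cells means digestion or contraction.
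3. Save medium weekly and assay human albumin on one ELISA plate at the end.
4. Fix half at day 7 and half at day 28 in 4% PFA, sink in 30% sucrose and cryosection at 15 to 20 µm. Stain for CD31, HNF4α and cleaved caspase-3.

Choose the cheapest gel that stays intact and retains both networks and albumin output. If sprouting is poor, drop fibrinogen to 2.5 mg/mL. If fibrin dissolves despite more inhibitor, use the collagen blend. A little eosin on the fixed droplets makes them easier to find in the block.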